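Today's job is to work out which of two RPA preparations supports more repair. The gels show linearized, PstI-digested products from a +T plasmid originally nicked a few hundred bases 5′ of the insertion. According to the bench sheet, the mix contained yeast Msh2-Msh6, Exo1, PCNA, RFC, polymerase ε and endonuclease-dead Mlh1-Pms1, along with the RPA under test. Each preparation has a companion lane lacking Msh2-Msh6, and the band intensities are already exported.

Could unrepaired plasmid be giving fragments? That happens when PstI nicks the insertion-free strand and Mlh1-Pms1 nicks close by on the other, and it calls for a polymerase-free blank. But this Mlh1-Pms1 is endonuclease-dead, and the original nick is far away. Polymerase ε doesn't displace strands either, so dropping Msh2-Msh6 won't raise the background as it can with δ.

I'll do the normal calculation: divide fragment signal by fragment plus full-length signal, multiply by 100, and subtract the companion lane. Then I can compare the two preparations directly.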